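Find no T3 in the medium around young brain organoids, and you might conclude that they can't make this hormone from its precursor. They have the enzyme, though, as disrupted tissue shows. The intact cells possibly hold on to the product or break it down.

Now take vaccinated trout. Their side effects are graded chiefly by whether abdominal tissues stick together, so a fish swollen with fluid can get a reassuring grade. In each case, we see the event only if something else happens too.

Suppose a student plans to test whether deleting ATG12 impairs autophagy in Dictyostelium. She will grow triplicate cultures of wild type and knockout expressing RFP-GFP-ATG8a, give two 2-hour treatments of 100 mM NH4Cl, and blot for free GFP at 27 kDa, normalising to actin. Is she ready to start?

Her signal also comes with a condition attached, so it can undercount real activity. As the hormone must escape, and the tissues must stick, her GFP must come away from RFP. Otherwise both strains read almost zero and the defect disappears.

And in these cells, under this treatment, autophagy can remove ATG8a while leaving RFP-GFP whole, with no detectable free GFP. So she should change the scoring first. She needs the entire 20–100 kDa range, and should confirm that a band near 54 kDa binds both anti-GFP and anti-RFP. Then she should compare strains by that band's share of the combined 54 and full-length 70 kDa anti-GFP signals, after subtracting background.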